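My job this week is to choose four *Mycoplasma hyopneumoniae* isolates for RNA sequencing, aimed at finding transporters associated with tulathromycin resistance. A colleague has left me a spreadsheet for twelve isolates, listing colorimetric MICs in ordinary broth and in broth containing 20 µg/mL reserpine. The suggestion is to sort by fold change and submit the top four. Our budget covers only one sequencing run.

The 20 µg/mL stands out, because that much reserpine inhibits this species unaided. Sorting these ratios might select the isolates most sensitive to reserpine. Before submitting anything, I will repeat the MIC pairs at 5 µg/mL, where hundredfold drops remain possible with normal growth. That dose has little validation across lineages, so each isolate's reserpine-only culture must keep pace with its solvent control in color and viable counts, or I go lower. Then I will rank by untreated MIC divided by treated MIC, choosing among isolates that consistently reach fourfold.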